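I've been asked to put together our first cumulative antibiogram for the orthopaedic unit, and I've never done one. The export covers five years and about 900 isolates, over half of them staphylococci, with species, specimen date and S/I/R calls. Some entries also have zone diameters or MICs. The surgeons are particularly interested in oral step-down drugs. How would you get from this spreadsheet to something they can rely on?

I'd report percentage susceptible by species, following CLSI M39.

1. Get patient identifiers and specimen types, remove screening swabs, and keep each patient's first isolate per species.
2. Ask which breakpoints applied each year and reinterpret measurements where possible. EUCAST redefined I in 2019 as susceptible with increased exposure, so show it separately.
3. Pool years after checking for trends, separating MRSA, MSSA and coagulase-negative staphylococci.
4. Give numbers tested and confidence intervals, flagging anything under 30 isolates or tested selectively, which can exaggerate resistance.
5. Include levofloxacin, co-trimoxazole, doxycycline, linezolid, clindamycin (counting inducible resistance) and rifampicin (never used alone). Add joint susceptibility to levofloxacin and rifampicin for implant infections.

Have a microbiologist review it, and note that individual step-down should follow the patient's own isolate. For S. pettenkoferi, consider a levofloxacin MIC before step-down, since its naturally large zones can let resistant isolates pass the norfloxacin screen.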